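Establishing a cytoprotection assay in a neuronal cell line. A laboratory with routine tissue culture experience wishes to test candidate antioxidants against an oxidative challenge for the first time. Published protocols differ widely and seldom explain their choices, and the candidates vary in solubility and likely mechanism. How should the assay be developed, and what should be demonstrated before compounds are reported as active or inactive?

Establish a reproducible injury that a reference compound can rescue before testing any candidates. A sensible start is undifferentiated SH-SY5Y at 10,000 to 20,000 cells per well in 96-well plates, using pyruvate-free medium with 1% serum, since pyruvate destroys peroxide. Low-serum DMEM may hide protection by some compounds, so also run cells moved a day earlier into serum-free Neurobasal-A with 0.4% antioxidant-free B27. Titrate fresh hydrogen peroxide from 25 to 800 µM in each medium and choose doses leaving about 50% viability at 24 hours. Fix density, volume and passage range, and avoid edge wells.

Test candidates at roughly 0.1 to 30 µM in 0.1% DMSO, with both one-hour and overnight pretreatment to catch scavengers and inducers of cellular defences. Measure ATP, because antioxidants can reduce tetrazolium dyes directly. Catalase or neutralised N-acetylcysteine at 1 to 5 mM provides a positive control, though N-acetylcysteine protects in both media, so its success does not rule out a medium-dependent negative.

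Before reporting, require the following:

- The assay should show healthy vehicle controls and consistent injury and rescue in three independent experiments.
- An active compound should give concentration-dependent protection, confirmed by live/dead counts, without cell-free signal interference or increased growth alone. Washout before challenge helps distinguish cellular protection from scavenging in the medium.
- An inactive compound should be soluble and nontoxic at the tested doses, with confidence intervals excluding worthwhile protection under both schedules and in both media.

Report inactivity as specific to those cells, media and challenge. Peroxide can miss inhibitors of lipid peroxidation, which are better tested against RSL3 or glutamate in HT22 cells, with 1 µM ferrostatin-1 as the control.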